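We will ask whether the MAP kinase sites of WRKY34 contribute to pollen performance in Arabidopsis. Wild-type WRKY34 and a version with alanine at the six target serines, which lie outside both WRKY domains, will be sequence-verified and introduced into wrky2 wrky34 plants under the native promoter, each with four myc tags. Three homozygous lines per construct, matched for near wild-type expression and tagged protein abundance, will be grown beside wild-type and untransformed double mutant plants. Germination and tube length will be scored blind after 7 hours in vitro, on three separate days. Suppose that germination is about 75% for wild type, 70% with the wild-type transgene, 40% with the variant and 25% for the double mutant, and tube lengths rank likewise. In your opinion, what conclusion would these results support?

Transgenic complementation is simplest in diploid tissue, where every scored cell carries the construct. Pollen is haploid, so a hemizygous plant would shed a mixture of rescued and unrescued grains and could mimic partial function. Homozygous lines remove that problem, while matched expression across three lines makes dosage or insertion effects unlikely. Near-complete rescue by the tagged wild-type protein also shows that the tag is tolerated.

Alanine substitution further assumes that removing the serines prevents phosphorylation without otherwise damaging the protein. Here, a structural defect would have to remove about two-thirds of the rescue. With both DNA-binding domains untouched, normal protein abundance and residual activity, gross misfolding is unlikely, although a subtler effect of the substitutions remains possible.

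The results would support the conclusion that the six MAP kinase target serines, collectively, are needed for full WRKY34 function in pollen germination and tube growth in vitro. The wild-type transgene restores 45 percentage points of germination and the variant only 15, so the variant retains about a third of the rescue. Loss of phosphorylation is the likeliest explanation. The experiment does not identify which sites matter, or whether they act during pollen development or germination itself.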